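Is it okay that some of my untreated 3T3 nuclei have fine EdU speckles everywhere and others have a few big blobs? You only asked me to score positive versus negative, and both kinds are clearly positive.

Yes, that's normal, and both count as positive. You're seeing cells at different stages of S phase. Fine speckles throughout the nucleus mark early S, when open chromatin replicates. The big blobs appear in mid to late S, when heterochromatin is copied. They're especially obvious in mouse cells like 3T3, where they usually overlap or ring the DAPI-bright chromocentres.

You may also see labelling around the nuclear edge and nucleoli, which is mid S and also positive. A mixture is just what an unsynchronised culture should give, so carry on scoring as you are.

If you use an automatic threshold, check a few blobby nuclei by eye, because their mean intensity can be low enough to get them called negative.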